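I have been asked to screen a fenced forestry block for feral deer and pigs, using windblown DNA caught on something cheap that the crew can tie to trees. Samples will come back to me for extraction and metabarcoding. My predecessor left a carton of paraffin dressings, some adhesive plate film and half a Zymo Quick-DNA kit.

Using the leftovers is tempting, but I need DNA that amplifies, and tackiness does not promise that. The film would probably give me a ladder of spurious bands, whatever cleanup I tried. I will order dry sterile cotton gauze plus DNeasy Blood & Tissue, which should find around double the taxa the dressings would. I cannot economise by keeping the Zymo kit, because most of that gain would vanish. Little is known about performance in plantations, so I will first hang same-sized cotton and paraffin pieces near known deer and randomise the kits.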